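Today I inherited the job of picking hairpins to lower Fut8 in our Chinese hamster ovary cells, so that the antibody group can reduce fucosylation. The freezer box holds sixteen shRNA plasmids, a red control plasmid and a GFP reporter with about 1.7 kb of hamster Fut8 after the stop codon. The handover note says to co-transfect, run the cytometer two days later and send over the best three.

First I need to break that insert into separate reporters of around 400–650 bp, so that each hairpin meets only its own stretch. Using the ready-made plasmid is tempting, but its length could mask good knockdown, and I might mark hairpins down simply for binding far from GFP.

I'll map the sites, keep them near the junction with a few dozen flanking bases, and share one across each overlap where I can. Every stretch goes straight after the stop codon, in the sense orientation, in the same backbone. Each needs its own empty-vector and non-targeting wells.

At 48 hours I'll take percent positive times geometric mean for both colours and express each relative to the matching empty-vector well. My knockdown is then 100 × (1 − green/red). I want more than about 75%, with red barely changed.

If distant sites still trail, or overlaps disagree, I'll reclone those sites nearer GFP. The supporting evidence is slim and comes from human cells, so I'll measure native Fut8 mRNA in our line before recommending any three.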